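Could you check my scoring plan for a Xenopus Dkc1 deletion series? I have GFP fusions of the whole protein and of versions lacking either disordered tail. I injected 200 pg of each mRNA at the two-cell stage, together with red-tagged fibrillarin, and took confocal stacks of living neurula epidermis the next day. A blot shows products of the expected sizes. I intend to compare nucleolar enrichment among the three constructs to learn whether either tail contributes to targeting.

Your plan is sound. Dkc1 gives misleading negatives when it is expressed in full-grown oocytes, where it has to join existing nucleoli whose binding sites are probably occupied and slow to turn over. You injected at the two-cell stage, so your fusions were being made while the cells divided and built their nucleoli. Tagged Dkc1 does accumulate under those conditions, and you can analyze the stacks you have.

1. Choose interphase nuclei with clear fibrillarin foci and no saturated pixels. Do not select for green foci, because that would discard the cells in which a deletion has its strongest effect.

2. Outline nucleoli in the red channel, and draw a nucleoplasmic region in the same optical section.

3. Calculate green enrichment as (nucleolar intensity − background) / (nucleoplasmic intensity − background). A result around one or lower means that the fusion is not enriched.

4. Score the whole protein first, as in any deletion series. It should lie clearly above one, and it sets the reference for the other two.

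5. Compare the deletions with that reference in cells of similar nuclear brightness, favoring the dimmest that you can measure reliably. Average within each embryo and treat embryos as your replicates. If a deletion stays in the cytoplasm, record a defect in nuclear localization, which leaves its nucleolar targeting untested.

6. Check that each deletion spares the partner-binding surfaces. If one cuts into them, mutate that site separately before attributing any loss to the tail.

7. If a nuclear deletion loses enrichment and you want to know whether it can still enter the compartment, fuse a red-tagged version to an anti-GFP nanobody and see whether GFP-fibrillarin recruits it.

A reproducible drop from the full-length value, with nuclear entry and binding sites preserved, supports a role for that tail in targeting.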